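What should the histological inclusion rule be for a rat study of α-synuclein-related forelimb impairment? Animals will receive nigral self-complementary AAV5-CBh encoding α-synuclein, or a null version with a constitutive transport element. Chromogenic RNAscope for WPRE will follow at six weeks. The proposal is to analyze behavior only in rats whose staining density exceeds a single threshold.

Base inclusion on anatomical coverage of the nigra. Density reflects genomes delivered multiplied by signal per genome, so one threshold is fair only if both vectors yield equal signal per genome. This null stains more weakly even at 1.5-fold dose, for reasons still undetermined, so the threshold could reject properly injected controls.

Match titers by droplet digital PCR. Because coverage could conceal a weak lot, also compare tissue vector DNA in a few rats before degeneration. If null DNA is lower, check the lot and surgery. If it matches, keep the dose and include by coverage.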